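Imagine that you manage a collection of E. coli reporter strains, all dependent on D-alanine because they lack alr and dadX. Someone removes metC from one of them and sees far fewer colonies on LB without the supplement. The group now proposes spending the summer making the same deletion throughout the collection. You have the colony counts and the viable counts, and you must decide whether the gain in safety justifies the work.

Before committing that summer, ask whether the gain survives on plates that keep weak-walled cells alive. LB can miss roughly nine in ten escapees, probably through bursting, and the metC advantage can disappear once they are counted. Spread the same washed cultures of parent and derivative on LB and on brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate. Compare escapees per viable cell on each, with confidence intervals, and budget from the higher frequencies. If the advantage fades, test persistence under working conditions before abandoning the deletion, because methionine in rich media represses metC.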